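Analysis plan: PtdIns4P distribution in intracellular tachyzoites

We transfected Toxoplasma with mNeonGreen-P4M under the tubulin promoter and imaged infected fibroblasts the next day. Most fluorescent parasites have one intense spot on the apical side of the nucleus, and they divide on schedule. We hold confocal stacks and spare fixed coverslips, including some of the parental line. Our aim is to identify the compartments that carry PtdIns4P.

Ordinarily we would label this spot as Golgi, but abundant, tight-binding P4M can itself create it by clustering undersized vesicles of dense granule cargo. Normal division does not exclude this.

We will therefore stain GRA3 in transfected and probe-free parasites, scoring granules as dispersed, clustered or absent from that channel alone. Clustering above the parental level will be reported as probe-induced. For the map, we will use the weaker binder GOLPH3, bin cells by total fluorescence, and retain only bins whose GRA3 pattern matches the probe-free line.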